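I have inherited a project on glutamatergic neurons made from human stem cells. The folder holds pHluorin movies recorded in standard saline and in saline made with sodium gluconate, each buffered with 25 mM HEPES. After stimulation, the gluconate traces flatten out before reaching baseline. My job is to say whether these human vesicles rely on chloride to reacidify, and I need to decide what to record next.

In low chloride, trapped buffer can set a recycled vesicle's final pH, so matched HEPES cannot settle this. I need chloride, gluconate and non-buffering methanesulfonate, each at 5 and 25 mM HEPES. I will normalise to the stimulus-end rise, fit free plateaus, and time acidification separately from the decay surviving a rapid pH 5.25 quench. If less HEPES or methanesulfonate removes the plateau but leaves slowing, I will credit chloride with speed alone. The evidence is sparse and comes from hippocampal cultures, so I must verify both effects in these cells.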